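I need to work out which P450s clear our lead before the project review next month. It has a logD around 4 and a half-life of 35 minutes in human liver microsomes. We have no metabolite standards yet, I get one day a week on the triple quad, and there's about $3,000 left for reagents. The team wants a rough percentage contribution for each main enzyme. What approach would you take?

I'd measure parent depletion in pooled liver microsomes with selective inhibitors, which needs no metabolite standards. Use 0.5 to 1 µM lead, your existing protein concentration and five points over 60 minutes, in duplicate, with vehicle and NADPH-free controls.

Try 1 µM ketoconazole (3A), 1 µM quinidine (2D6), 10 µM sulfaphenazole (2C9), 2 µM benzylnirvanol (2C19), 10 µM furafylline (1A2, preincubated 15 minutes with NADPH) and 2 µM montelukast (2C8). The percentage fall in NADPH-dependent depletion rate constant approximates each contribution, although anything below 20% is unreliable.

At logD 4, quench whole wells with acetonitrile to limit adsorption losses. Freeze extracts for one instrument day, then spend the remaining money confirming the top two enzymes with recombinants. If inhibition is ambiguous, use a recombinant panel scaled by relative activity factors. Give each recombinant its own NADPH-free control, because non-metabolic loss can differ between preparations even at matched protein, so a shared control could create or hide turnover.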